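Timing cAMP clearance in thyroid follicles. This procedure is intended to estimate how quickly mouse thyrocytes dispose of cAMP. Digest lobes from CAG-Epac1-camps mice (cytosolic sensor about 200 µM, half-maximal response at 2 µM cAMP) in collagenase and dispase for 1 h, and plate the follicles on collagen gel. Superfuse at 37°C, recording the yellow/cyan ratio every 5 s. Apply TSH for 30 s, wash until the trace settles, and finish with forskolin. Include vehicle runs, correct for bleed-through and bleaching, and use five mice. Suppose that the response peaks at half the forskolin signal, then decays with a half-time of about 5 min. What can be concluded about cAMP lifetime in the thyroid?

The amount of sensor matters here. At half response, roughly 100 µM cAMP is sensor-bound while only 2 µM is free. Phosphodiesterases attack only free cAMP, which the bound pool continually replenishes. This reservoir far exceeds native binding sites, probably a few micromolar, and could slow the decay tenfold or more. Vehicle runs and optical corrections cannot remove that effect. Continued synthesis after TSH washout may prolong the signal further.

Repeat with much lower sensor levels and extrapolate towards zero, or immunoassay wild-type follicles over time. The 5 min half-time describes heavily buffered cells; native cAMP lifetime is probably much shorter and cannot be read from this trace.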